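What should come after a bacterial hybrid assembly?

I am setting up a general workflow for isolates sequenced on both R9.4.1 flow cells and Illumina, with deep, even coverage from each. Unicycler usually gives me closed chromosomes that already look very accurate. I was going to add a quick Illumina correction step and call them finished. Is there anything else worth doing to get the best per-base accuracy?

Yes, put one round of medaka ahead of your Illumina step, choosing the model that matches your basecaller. Then run NextPolish with the short reads. One round is often enough, though I would use four.

Your assembly will look terrible halfway through, with tens of errors becoming thousands. Most of those are homopolymer indels, which are easy work for short reads. Unicycler's own mistakes are harder, probably because many sit in repeats where only long reads map reliably. By trading hard errors for easy ones, you can end in single figures, while your current plan would probably leave a few dozen.

The trade only pays if the last tool cleans up properly. POLCA also works, but Pilon or ntEdit can leave you worse off than if you had skipped medaka. So can patchy Illumina coverage. Never treat the medaka output as finished.

The evidence covers a narrow range of genomes and software versions, so run an isolate both ways and examine the final disagreements using both read sets.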